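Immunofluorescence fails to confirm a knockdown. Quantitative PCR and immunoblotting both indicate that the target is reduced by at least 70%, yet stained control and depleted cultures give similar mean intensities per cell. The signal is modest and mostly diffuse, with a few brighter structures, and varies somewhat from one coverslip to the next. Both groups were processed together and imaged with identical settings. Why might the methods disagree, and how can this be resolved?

Most likely, the staining is dominated by background. Two independent methods support the knockdown, and an immunoblot separates the target from cross-reacting proteins by size, whereas imaging adds everything together. If only a fifth of the fluorescence is specific, a 70% knockdown lowers the total by just 14%, which is easily lost in coverslip variation.

To find the source, image unstained, secondary-only and fully stained cells at the same settings. Signal in unstained cells is autofluorescence, which a far-red dye usually reduces. Extra signal with secondary alone calls for a more dilute, cross-adsorbed secondary and better blocking. If both are dark, suspect off-target binding by the primary, even if it gives a clean blot. Knockout cells are the decisive test, since any staining left in them is nonspecific.

Next, titrate the primary over about four twofold dilutions on control and depleted cells, blocking for an hour in 5% normal serum and washing thoroughly. Fixation may also be hiding the real epitope, so compare 4% formaldehyde for 10 to 15 minutes followed by 0.1% Triton with methanol for 10 minutes at -20 °C. Choose the condition that best separates the groups, even if it is dimmer. Cells overexpressing tagged target will show whether the antibody can recognise it after fixation.

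The measurement could also be hiding a real change. If the brighter structures match the expected location of the protein, quantify them separately with local background subtraction, ideally using an independent marker to define them. If they persist, they are either nonspecific or a stable pool that depletes slowly. Mixing control and depleted cells on one coverslip, with one population prelabelled with a fixable dye, removes coverslip variation from this comparison.

If nothing separates the groups, switch to an antibody against another epitope, preferably knockout-validated for immunofluorescence, or tag the endogenous protein. The qPCR and blot are sufficient evidence of knockdown, but this stain should not yet be used to claim localisation.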